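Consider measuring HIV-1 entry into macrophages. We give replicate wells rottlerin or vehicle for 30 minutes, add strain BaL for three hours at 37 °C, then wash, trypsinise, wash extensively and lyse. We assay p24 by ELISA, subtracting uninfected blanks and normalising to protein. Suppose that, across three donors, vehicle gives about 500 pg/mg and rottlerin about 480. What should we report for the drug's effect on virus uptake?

Let's write each number as internal p24 plus leftover surface p24, divided by protein. Our uninfected blanks remove assay background, but they never saw virus, so they cannot remove the surface term. That term would not cancel in a ratio either, since it would pull any inhibition towards zero.

How large would it need to be? If rottlerin really halved uptake, our 20 pg/mg drop would mean that only 40 of the original 500 were internal, with over 90% surviving on the surface. Macrophages can shelter some virions in membrane folds, but they are highly endocytic, have had three hours at 37 °C, and are then trypsinised and extensively washed. Such a dominant residue is unlikely. Even if a third of the signal were external, the inhibition would only rise from 4% to 6%.

Next we check what else differs between the wells. Rottlerin could cause some cell loss, but protein normalisation largely handles that. It could also slow p24 degradation and offset reduced uptake, but hiding a substantial block would require two large effects to cancel almost exactly, and nothing here suggests that.

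We should report that rottlerin had no appreciable effect on BaL uptake at this dose and time, with trypsin-resistant, cell-associated p24 at about 96% of vehicle, and show the paired donor values with their confidence interval. Because p24 includes endocytosed virions that never fuse, our claim concerns total uptake and does not extend to fusion or productive infection.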